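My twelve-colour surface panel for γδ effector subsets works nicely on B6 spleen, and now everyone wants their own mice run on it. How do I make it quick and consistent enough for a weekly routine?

Run it as one fixed protocol in one weekly slot, with a small qualifying pilot for each new strain or tissue. The pilot matters most, because gates that predict function in B6 can stain cleanly yet mean something different elsewhere.

1. Ask for background, age, sex, tissue, treatment and fluorescent reporters at booking. Require matched controls, ideally littermates, on the same day.

2. Qualify each new background with about three mice beside B6. Stimulate for four hours with PMA (50 ng/ml), ionomycin (1 µg/ml) and brefeldin A, then check that IFNγ and IL-17A come from the expected gates. Take particular care if you use NK1.1. It favours IFNγ-biased γδ cells in B6 but IL-17-biased ones in FVB lung and nodes, and is undetectable in BALB/c, so leave it out of FVB and BALB/c IFNγ gates and test it in mixed lines. CD27, CD44 and CD45RB are safer anchors. For digested tissues, also check epitope survival.

3. Buy large antibody lots and titrate each one. Make the cocktail on the day from a spreadsheet, with 10% excess and Brilliant Stain Buffer if you use multiple polymer dyes.

4. Have users deliver counted, filtered suspensions by a set time. Stain 2 to 3 million cells per well in a 96-well plate, using viability dye, Fc block and then 50 to 100 µl of cocktail for 25 minutes at 4°C. Wash twice.

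5. Run instrument QC, use saved settings and include an aliquot from one frozen batch of B6 splenocytes each week. Refresh single stains monthly and after a tandem lot change or service, and run FMOs for difficult gates during pilots.

6. Acquire at least 2,000 γδ cells per sample, or more for rare subsets. Use one analysis template, and log the reference sample's frequencies and intensities to spot drift.

If a strain fails qualification, report marker phenotypes without effector labels and offer intracellular staining. If harvest days won't align, stain fresh, fix and acquire within a day or two, once you've confirmed that your tandems tolerate it.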